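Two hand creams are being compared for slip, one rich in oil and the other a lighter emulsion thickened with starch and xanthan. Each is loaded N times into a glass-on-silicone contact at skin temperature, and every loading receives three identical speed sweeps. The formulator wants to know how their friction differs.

Keep the first sweep, and average only matching sweep numbers across loadings. Rubbing and warmth change the cream, so at a given speed, loading j in sweep k gives μ_jk = f − d_k + e_jk. Here f is initial friction, d_k is the accumulated drop, with d₁ = 0, and e is noise. Averaging over loadings, Σ_j μ_jk/N, estimates f − d_k. The light-minus-rich gap is therefore Δf − Δd_k. If the light cream starts higher and falls further, these terms can nearly cancel in later sweeps. Only sweep 1 isolates Δf.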